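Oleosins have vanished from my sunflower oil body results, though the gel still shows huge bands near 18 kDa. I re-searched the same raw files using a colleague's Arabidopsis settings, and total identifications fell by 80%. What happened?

Most likely you searched sunflower spectra against an Arabidopsis database. Matching needs essentially identical peptides, and oleosins diverge considerably between species, so they disappear while conserved proteins survive. Your 18 kDa bands are very probably still oleosins.

1. Check which FASTA the search log names. Replace it with the Helianthus annuus proteome from UniProt or NCBI plus common contaminants, confirm that it includes oleosins, and rerun at 1% FDR.
2. If identifications stay low, compare the enzyme, cysteine alkylation, labels and mass tolerances with your original search, since your colleague's may not suit your samples.
3. If totals recover without oleosins, look for single-peptide hits removed by filtering, as oleosins yield few useful tryptic peptides.

Should they still be missing, excise the band, digest it with chymotrypsin and search with that specificity.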